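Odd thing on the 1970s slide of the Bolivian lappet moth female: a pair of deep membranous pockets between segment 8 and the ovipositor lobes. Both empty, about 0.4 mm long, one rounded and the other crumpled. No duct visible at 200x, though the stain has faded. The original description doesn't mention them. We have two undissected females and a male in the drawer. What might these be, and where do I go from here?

My best bet is pheromone glands, which usually lie in this membrane and form paired pouches in some moths. They secrete through the cuticle, so need no duct, and KOH would have removed the cells. They could also be folds from a partly retracted ovipositor or, less likely, pockets that receive part of the male genitalia or his shed setae. Setal transfer apparently occurs in Mimallonidae, but is only a guess for a lappet. The crumpled one probably just collapsed during mounting, and any contents may have been cleaned out.

Try phase contrast or DIC on the slide first. A defined mouth and distinctively textured lining would argue against folds.

Then photograph both undissected tips dry, looking for scales, setae, secretion or male fragments. Macerate one abdomen in cold 10% KOH overnight and photograph the pockets before brushing or extending, since extension alone can expel loose setae. Gently extend the ovipositor in water, save each pocket's contents and photograph again. Folds should pull flat, whereas real sacs persist or evert. Stain lightly with chlorazol black, check the bursa for spermatophore remains as evidence of mating, and store everything in glycerol.

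If the pockets are real, dissect the male in a separate dish and look for paired processes of matching size and spacing, or loose setae like any you recovered. A match plus scars or fragments in the pockets would favour a role in mating.

Keep the second female intact unless the result is ambiguous. Confirming glands takes histology on fresh material, so for now describe them as paired intersegmental pouches.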